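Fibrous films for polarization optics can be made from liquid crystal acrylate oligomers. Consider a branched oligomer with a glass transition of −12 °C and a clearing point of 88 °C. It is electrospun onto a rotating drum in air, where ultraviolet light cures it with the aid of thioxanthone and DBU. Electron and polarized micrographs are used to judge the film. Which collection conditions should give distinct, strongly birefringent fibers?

Begin with the drum surface near 50 °C, heated by an infrared lamp and always below the uncured clearing point. Cooling seems sensible because it slows flow, but only crosslinking fixes such soft fibers. Until they gel, they merge and lose orientation. Warmth apparently speeds curing more than relaxation, probably through faster propagation, more mobile chain ends and weaker oxygen inhibition. The evidence is qualitative and limited to one chemistry, so spin both heated and unheated films, wash them in dichloromethane, and examine shape and birefringence separately.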